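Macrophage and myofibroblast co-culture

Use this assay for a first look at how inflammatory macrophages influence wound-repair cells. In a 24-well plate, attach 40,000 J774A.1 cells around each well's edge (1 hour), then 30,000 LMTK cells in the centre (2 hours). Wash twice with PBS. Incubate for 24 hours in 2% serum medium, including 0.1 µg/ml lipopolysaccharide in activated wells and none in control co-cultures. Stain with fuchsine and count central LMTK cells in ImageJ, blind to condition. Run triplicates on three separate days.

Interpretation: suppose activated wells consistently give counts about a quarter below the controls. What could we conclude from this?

If I credited this drop to activated macrophages and turned out to be wrong, where would the error have entered? The step the control cannot see is that lipopolysaccharide bathes the LMTK cells too. Fibroblasts can respond to it, so a direct effect is possible. To explain the result, though, 0.1 µg/ml would have to remove a quarter of them, or cost them roughly 0.4 of a doubling, within a day. Fibroblasts usually answer that dose by secreting chemokines, with little death or arrest. LMTK also belongs to the L-cell family, whose L929 members are routinely used to measure TNF in supernatants containing lipopolysaccharide, which itself does little to their survival. J774A.1 cells, meanwhile, respond strongly at this dose with TNF and nitric oxide. I think that route is much the likelier.

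Could I instead be counting the wrong cells? Fuchsine stains both types, and activation could change how many macrophages stray inward. But strays would have to make up about a quarter of the central control count and vanish on activation. With separate attachment, two washes before treatment and only 24 hours to migrate, that seems unlikely, and so many small round cells should be apparent in the images.

I would conclude that lipopolysaccharide treatment of the co-culture leaves about 25% fewer attached LMTK cells in the centre, most likely through soluble effects of the activated macrophages. That is a reasonable first-look reading, although counts do not distinguish death, detachment and slower growth. To turn the likely macrophage dependence into a demonstrated one, I would next run LMTK cells alone with and without lipopolysaccharide, expecting little difference.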